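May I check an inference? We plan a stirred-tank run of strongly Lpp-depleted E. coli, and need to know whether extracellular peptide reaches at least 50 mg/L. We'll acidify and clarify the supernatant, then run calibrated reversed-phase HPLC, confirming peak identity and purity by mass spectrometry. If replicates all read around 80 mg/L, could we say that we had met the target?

A host protein inflating the peak would be most people's concern, but your identity and purity check addresses it.

Your extraction may also leave some product shut away, and whatever stays enclosed goes uncounted. In cultures like yours, acid treatment and HPLC can miss nearly all the peptide, probably because outer membrane vesicles protect it.

To mislead you, though, that loss would have to carry the reading across your threshold, and it only pushes readings down. With 80 mg/L measured, any hidden peptide puts you further above 50. So yes, you could. Run the assay as planned, and report that the target was met, giving the HPLC value as a minimum.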